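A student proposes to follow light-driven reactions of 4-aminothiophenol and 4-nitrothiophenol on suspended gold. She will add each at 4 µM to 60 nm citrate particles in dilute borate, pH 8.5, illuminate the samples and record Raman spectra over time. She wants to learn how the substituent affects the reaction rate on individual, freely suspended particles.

**1. What happens before illumination?**

The amino compound rapidly precipitates this gold despite its polarity, while nitro leaves it dispersed. Her comparison would confuse reactivity with aggregation.

**2. Could hydroxy or methoxy replace amino?**

No. These electron donors also aggregate it. Fresh coatings stay dispersed when the para group's Hammett constant σp is above approximately −0.2.

**3. How should she choose?**

She should shortlist high-σp groups, such as nitro, cyano and trifluoromethyl, and then look for bands that track reaction. She should drop amino and begin with nitro's 1336 cm⁻¹ band.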